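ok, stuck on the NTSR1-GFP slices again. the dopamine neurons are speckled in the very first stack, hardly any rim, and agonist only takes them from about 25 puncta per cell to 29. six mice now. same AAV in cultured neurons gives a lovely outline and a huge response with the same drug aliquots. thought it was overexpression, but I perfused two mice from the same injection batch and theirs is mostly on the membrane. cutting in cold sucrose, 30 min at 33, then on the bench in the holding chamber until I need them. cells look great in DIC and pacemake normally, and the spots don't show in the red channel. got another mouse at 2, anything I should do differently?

My bet is that neurotensin released during slicing internalizes the receptor before you image. NTSR1 recycles poorly, so waiting may not bring the rim back.

At 2, put 1 µM SR 48692 in the sucrose, including any you perfuse, and keep calcium near 0.5 mM and magnesium at 7 mM. To check that it helps, recover and hold half the slices with antagonist and half without. Move each to drug-free ACSF only at imaging, take a baseline, then add 10 µM PD149163 and image every 15 minutes for an hour. Run a pretreated vehicle slice too, and expect some baseline puncta even with antagonist.

The block is reversible, so that much agonist should work within 15 to 30 minutes without a long wash, though carryover could distort kinetics or low-dose responses. If you get a rim but a weak response, wash longer or drop the antagonist to 100 nM. Between slices, rinse antagonist-exposed parts with 70% ethanol, then water, and replace agonist-exposed parts.

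Also fix a slice straight off the blade, then one from each group after recovery and after holding. Compared with your perfused sections, those will show when the spots appear, though receptor that binds peptide in the cold may only internalize on warming.

If the antagonist makes no difference, I'd next suspect ligand-independent uptake from chilling and rewarming or long holding. Try cutting at about 34 °C and imaging early. Failing that, give agonist in vivo and perfuse, since that baseline is good.

Score membrane-to-cytoplasm intensity as well today, because puncta counts plateau as endosomes merge.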